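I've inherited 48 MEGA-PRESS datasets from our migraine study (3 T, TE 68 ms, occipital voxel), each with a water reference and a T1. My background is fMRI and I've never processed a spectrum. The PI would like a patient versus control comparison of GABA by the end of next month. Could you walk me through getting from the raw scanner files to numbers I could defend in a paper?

I'd use Gannet, a free MATLAB package that uses SPM for segmentation. Your deadline is realistic. Take one participant all the way through, then batch the rest.

- Find the files that preserve individual transients: Siemens TWIX, Philips SDAT/SPAR or GE P-files. Convert the T1s to NIfTI.
- Match GannetPreInitialise to your acquisition, keeping robust spectral registration and 3 Hz line broadening.
- Run GannetLoad, GannetFit, GannetCoRegister, GannetSegment and GannetQuantify, in that order.
- Inspect every spectrum and voxel placement blind to group. Reasonable exclusions, fixed beforehand, are fit error above 15%, creatine linewidth above about 12 Hz, heavy lipid contamination or a sharp subtraction wiggle at 3.2 ppm.
- Compare water-referenced, alpha-corrected values (alpha 0.5), which account for tissue composition, adjusting for age and sex. Use the creatine ratio, typically around 0.1, as a cross-check.

Call the result GABA+, because roughly half the signal is macromolecules. Report linewidth, SNR, drift, tissue fractions and exclusions by group, following the MRSinMRS checklist. Osprey is the better choice if the PI also wants other metabolites.

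Start chasing the clinical records now, since attack timing, aura and medication (especially topiramate, valproate or gabapentin) could affect your interpretation. Have a spectroscopist look over your first few outputs before you unblind.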